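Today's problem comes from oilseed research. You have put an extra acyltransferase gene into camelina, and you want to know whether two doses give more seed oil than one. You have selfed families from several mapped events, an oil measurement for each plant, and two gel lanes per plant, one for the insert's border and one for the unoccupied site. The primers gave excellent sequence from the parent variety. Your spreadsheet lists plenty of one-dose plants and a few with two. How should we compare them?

We start by asking whether the dose column is true. Camelina is hexaploid. As long as one intact target is present, it wins the competition for your primers. Interrupt both copies, and those primers may settle for a homeolog of the same size. Your two-dose plants then land in the one-dose group, and neither parental DNA nor water will warn you.

First, align the site with its related copies. Put the primers' 3' ends on distinguishing bases, leaving further differences between the primers.

Second, try amplifying both ends of each insertion, and record failures.

Third, count within families. Under disomic inheritance, a third of carriers should be homozygous. The chance of none among n carriers is (2/3)^n, below one percent for twelve.

Fourth, and this matters most, sequence the unoccupied-site band from the two-band plants themselves. Compare it with each homeolog and the genomic part of your border product. Target sequence supports one dose. Consistent homeolog bases mean probably two. We don't know how often assays fail like this, so look.

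Fifth, if the band is off target, redesign with more 3' mismatches to the homeologs, moving outward if necessary. Suspected homozygotes must lose the band while hemizygous siblings keep it. Save one homozygote as a negative control.

Sixth, if the band is on target and homozygotes are still missing, distrust that insertion, particularly if one end wouldn't amplify. A lethal deletion or rearrangement is plausible, though unproven. Don't assume Mendelian ratios, and use other events.

For a crucial plant, run the border PCR on about sixteen unselected selfed offspring. A normal hemizygote gives at least one negative 99 percent of the time, and a homozygote gives none. Marker resistance won't do if other insertions may be present.

You can skip sequencing where there are no close copies, or where a confirmed homozygote already gives no band under your conditions. Once the doses are settled, compare your oil.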